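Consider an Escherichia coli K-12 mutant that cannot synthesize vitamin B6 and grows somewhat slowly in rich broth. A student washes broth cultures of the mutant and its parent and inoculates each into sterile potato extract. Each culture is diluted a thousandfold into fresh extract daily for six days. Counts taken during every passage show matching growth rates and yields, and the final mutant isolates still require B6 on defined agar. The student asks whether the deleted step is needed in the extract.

Six thousandfold passages amount to about sixty generations, since each regrowth requires log2(1000), or roughly ten, doublings. That number determines how the counts should be read.

Normal growth of a vitamin mutant can mislead when an assay covers only a few divisions. Cells taken from rich broth retain reusable cofactor after washing, and a starting content Q can sustain about log2(Q/Qmin) doublings, where Qmin is the minimum the new environment demands. Short assays therefore call for a vitamin-limited preculture and an add-back control.

Here, even a thousandfold reserve would have been exhausted in about one passage. Stored vitamin cannot explain the later growth, and a special preculture would add nothing to the interpretation. The final isolates also retain their requirement, which argues against reversion.

The ordinary analysis is appropriate. Calculate log2(final count/initial count) over matched intervals, compare the strains across replicate cultures, and conclude that the deleted step is dispensable in this extract under these conditions. Supply of B6 by the potato is the natural explanation to examine next.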